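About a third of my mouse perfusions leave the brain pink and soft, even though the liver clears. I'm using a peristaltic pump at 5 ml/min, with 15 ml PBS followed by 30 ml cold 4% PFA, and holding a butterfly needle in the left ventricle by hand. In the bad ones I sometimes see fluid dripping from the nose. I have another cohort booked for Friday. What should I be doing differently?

Most likely the needle is slipping through the septum or into the left atrium, flooding the lungs, hence the nasal drip. The liver can clear despite poor brain perfusion.

1. Use a blunt needle, inserted only 2 to 3 mm at the apex towards the aorta. Clamp it and tape down the tubing.
2. Cut the right atrium fully before pumping, since poor outflow also floods the lungs.
3. Purge bubbles and start promptly to avoid blockages. Your flow and volumes are reasonable.

Watch the lungs during PBS. If they swell or the nose drips, stop, withdraw slightly and reseat before switching to PFA. If that fails, advance into the ascending aorta and clamp there. Practise once before Friday. Pink brains are often salvageable with 24 hours in cold 4% PFA.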